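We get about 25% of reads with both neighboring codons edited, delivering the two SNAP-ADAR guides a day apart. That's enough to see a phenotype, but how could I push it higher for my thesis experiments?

First try both guides in one transfection, each at its usual dose. Short SNAP-ADAR guides seem to edit and leave, so even overlapping ones needn't be staggered, and together they reach the same cells and transcripts. A gain isn't guaranteed, so compare it with your current schedule.

Your existing reads can also show what is limiting:

- If most reads are either double-edited or unedited, suspect delivery. Optimize with a fluorescent oligo, or sort the transfected cells.
- If one site lags, give two to three times more of that guide, watching the total since both share the enzyme. If you keep staggering, swap the order.
- If both singles are common but rarely coincide, check whether the second guide mismatches the first edit, and redesign it to match.

If the pair does interfere, try one guide spanning both codons, with a C opposite each target A and the unmodified window covering both, and recheck bystander editing.

Also compare harvests 24, 48 and 72 hours after the last transfection. Your current protocol already gives a phenotype, so keep collecting data with it while you optimize.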